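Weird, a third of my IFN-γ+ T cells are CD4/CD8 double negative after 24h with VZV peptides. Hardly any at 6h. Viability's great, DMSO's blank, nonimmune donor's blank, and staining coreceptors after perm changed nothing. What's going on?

My best bet is bystander activation of γδ and MAIT cells. IFN-γ from genuine VZV responders can recruit them later, explaining both the delay and your blank controls. Coreceptor internalisation is unlikely given your post-perm staining.

1. Repeat with TCRγδ, Vδ2 and MR1 tetramer (or Vα7.2 plus CD161). Add CD56 and tighten the CD3 gate, since contaminating NK cells would behave similarly.
2. Block the IFN-γ receptor with anti-CD119 at 10 µg/mL before adding peptides, alongside an isotype control. Preferential loss of the double negatives supports bystander activation. If they persist, try neutralising IL-12 and IL-18, then IL-2.
3. If they're non-MAIT αβ cells, stimulate presorted CD4s and CD8s with autologous monocytes to test for true coreceptor loss.

For quantifying VZV responses, use 6 to 8 hours with brefeldin for the last four, and report CD4s and CD8s separately. If you keep 24 hours, gate out γδ and MAIT cells first. Most MAIT cells express CD8, so they can inflate that response too, even after DMSO subtraction.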